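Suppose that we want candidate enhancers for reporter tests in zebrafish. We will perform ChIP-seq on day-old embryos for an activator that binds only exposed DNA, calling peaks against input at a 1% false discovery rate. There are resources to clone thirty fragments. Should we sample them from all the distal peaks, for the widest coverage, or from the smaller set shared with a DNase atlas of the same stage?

The first option admits candidates on one statistical test, although something else is known about what a true candidate looks like. Such a test shows that a signal is hard to explain by sampling noise. It leaves other explanations open, so hits that contradict the known biology may fail far more often than the stated error rate implies.

For this activator, the contradictory hit is a peak in closed chromatin. In mammalian cells, such peaks can make up a quarter of the list and about a third of its distal part. The little validation available suggests that most are unbound, and nobody knows why they appear. If fish behave similarly, around ten of our thirty constructs could rest on doubtful binding.

We therefore take the second option. We represent each peak by its strongest 250 bp and require direct overlap with a DNase-sensitive region. Because the benefit is unproven here, and a whole-embryo atlas can miss sites open in rare cells, we check before cloning. We test a dozen random regions each from retained peaks, rejected peaks and peakless open DNA by qPCR in two independent ChIPs. If only the retained group commonly shows twofold enrichment, we draw all thirty fragments from it.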